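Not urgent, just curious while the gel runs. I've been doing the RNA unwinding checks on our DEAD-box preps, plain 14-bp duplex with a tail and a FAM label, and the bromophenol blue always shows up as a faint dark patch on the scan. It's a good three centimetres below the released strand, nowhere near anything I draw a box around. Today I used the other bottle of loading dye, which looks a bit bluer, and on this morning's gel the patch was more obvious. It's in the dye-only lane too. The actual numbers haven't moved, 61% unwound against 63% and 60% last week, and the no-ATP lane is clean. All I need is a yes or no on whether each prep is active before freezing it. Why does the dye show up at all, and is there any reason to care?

There's no reason to care here. Bromophenol blue is strongly coloured and weakly fluorescent, so how it shows up depends on your display:

1. If your RNA bands are dark on a pale background, the patch is a little fluorescence from the dye getting through the emission filter.
2. If your bands are bright on a dark background, the patch is a shadow, where the dye absorbs some of the light that makes up the gel's background glow.

Either way, the bluer bottle probably just contains more dye, which would explain the stronger patch this morning. Seeing it in the dye-only lane confirms that it comes from the loading buffer and has nothing to do with your RNA or protein.

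It would only matter if it overlapped a band or the area you use for background subtraction, and three centimetres is ample clearance. Your 61% sits right between last week's 60% and 63%, and the clean no-ATP lane shows that the unwinding is ATP dependent, so this morning's prep is active and you can freeze it.

Either bottle is fine to keep using. If you ever want a tidier image for a figure, load the samples in the same buffer without dye and put the blue in a spare lane to track the run.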